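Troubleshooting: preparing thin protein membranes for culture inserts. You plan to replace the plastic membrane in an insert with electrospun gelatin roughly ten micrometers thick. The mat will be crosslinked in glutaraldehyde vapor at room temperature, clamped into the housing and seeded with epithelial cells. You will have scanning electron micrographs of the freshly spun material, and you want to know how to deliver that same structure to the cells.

Fresh images can mislead, since humid vapor can fuse gelatin fibers. Gelatin spun onto much thicker polyvinylpyrrolidone (PVP) fibers keeps its fiber shape and diameter through 60–120 minutes of exposure. The PVP collapses into a brittle film that can support mounting, then dissolve. It might absorb moisture, though gelatin might survive unaided.

Crosslink bare, foil-backed and PVP-backed mats in separate, identical jars over 25% glutaraldehyde for 90 minutes in a hood. Reimage after crosslinking and washing. If bare mats stay fibrous and mount intact, use them. If they fuse or tear, try PVP first.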